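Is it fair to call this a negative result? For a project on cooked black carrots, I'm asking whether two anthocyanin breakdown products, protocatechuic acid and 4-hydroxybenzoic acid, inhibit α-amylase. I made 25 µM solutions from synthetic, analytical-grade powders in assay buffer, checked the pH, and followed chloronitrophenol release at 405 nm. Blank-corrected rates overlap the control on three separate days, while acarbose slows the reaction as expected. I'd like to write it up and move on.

Yes, report that you detected no inhibition at 25 µM.

A null in this assay deserves suspicion when the wells contain anthocyanins prepared from black carrot. Such material, even as HPLC isolates, can exaggerate the product signal and cover up a slower reaction, possibly through compounds carried along from the plant. Blanks don't fix that, so those samples call for a rate measured without light.

Your solutions came from synthetic powders. They contain no anthocyanin and nothing extracted from a carrot, so the ordinary reading applies.

For each day, calculate 100 × (1 − sample rate/control rate) from the corrected initial slopes. Give the mean and confidence interval across days, so that readers can see how large an effect you could have missed, and put the acarbose result beside it. Limit the claim to these two compounds at this dose, since it says nothing about the intact pigments.

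Amylase results for plant phenolics are mixed between labs, so check the enzyme source, substrate and pH before comparing your finding with anyone else's.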